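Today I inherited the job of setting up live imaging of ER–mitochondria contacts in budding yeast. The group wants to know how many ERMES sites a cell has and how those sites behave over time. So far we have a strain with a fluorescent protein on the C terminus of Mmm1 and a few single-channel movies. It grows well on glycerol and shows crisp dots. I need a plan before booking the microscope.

My biggest decision is the reporter. Mmm1 is anchored in the ER, so it can cluster with no mitochondrion nearby. With a C-terminal tag, I should expect about one cell in four to contain foci lacking both a mitochondrion and detectable partner subunits. Glycerol growth cannot exclude this. Nor can a sensible average, since one extra dot in those cells adds only about 5%. I could still spend a whole movie following the wrong object, and neither brightness nor persistence is a proven safeguard.

This is my plan.

1. I will tag the C terminus of Mdm12 or Mdm34 at its own locus.
2. I will add a matrix marker and image the full cell depth at 0.2–0.3 µm spacing.
3. I will judge association slice by slice, accepting adjacent dots because ERMES sits on the mitochondrial surface. Dots carrying two subunits can supply my distance cutoff.
4. If we have to keep Mmm1, I will count only dots beside mitochondria, preferably with a second subunit present, and record the fractions of dots rejected and cells affected. The existing movies can only be labelled as Mmm1 foci.
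5. I will check association along every track, expecting movement with mitochondria at around 0.4 µm per minute. A new dot must last one minute. A merger or split needs one minute in each state and must be visible within one plane. Dots can outlast a 15-minute movie, so short tracks give only minimum lifetimes.

I anticipate five or six foci per cell in glucose and around nine in ethanol–glycerol. If I get fewer, I will inspect mitochondrial shape, dot intensity and protein abundance first. Losing mitochondrial anchorage to the plasma membrane can halve the count and brighten the dots without reducing Mdm12.

These expectations rest on limited evidence in W303, so I need our own stray frequency. I cannot say whether untagged Mmm1 does the same. Even verified dots will not prove membrane bridging or lipid transfer, and other tethers will remain invisible.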